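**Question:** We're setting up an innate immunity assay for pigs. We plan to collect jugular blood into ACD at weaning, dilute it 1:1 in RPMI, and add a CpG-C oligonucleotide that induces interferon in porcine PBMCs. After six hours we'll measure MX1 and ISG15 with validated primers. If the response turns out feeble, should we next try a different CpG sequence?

**Best answer:** Before shopping, notice that the reagent was validated in separated cells and will be used in an unseparated sample. That change can redirect a response even though the receptor is the same, and ligands of similar chemistry may share the problem. Your sequence already works on pig cells, so you could try several more oligonucleotides in blood and end up wrongly blaming the piglets' immunity.

In human ACD blood at six hours, CpG-C and ORN-8L can induce chiefly IL-1/NF-κB genes without an interferon signature, while the small molecules R837 and R848 induce one. The reason is unknown, with plasma only a suspect. Even the human reports are mixed, so for pigs this is just a possibility to test.

Split each of a few bleeds into whole blood and PBMCs, and titrate your present oligonucleotide in both. Include R848 as a production control and recombinant porcine IFN-α as a responsiveness control. Add IL1B, IL6 and TNF, scored separately against each animal's unstimulated well. A matrix problem should appear as CpG-driven interferon in PBMCs alone, with both blood controls working. In that event, use PBMCs to study TLR9, or adopt R848 if a general TLR-driven interferon response meets your needs.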